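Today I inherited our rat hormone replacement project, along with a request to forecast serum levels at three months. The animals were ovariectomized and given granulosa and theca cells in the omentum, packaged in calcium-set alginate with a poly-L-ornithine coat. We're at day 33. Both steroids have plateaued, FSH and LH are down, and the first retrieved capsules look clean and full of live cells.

I can't just extend that plateau. Estradiol may partly fall from around day 40-60 even while progesterone stays level, gonadotropins stay low and the cells survive. Labs disagree for unknown reasons, and uncoated beads under the skin can last twelve weeks, so I'll assay estradiol weekly through day 90 against empty-capsule controls. If it drops alone, I'll suspect the gel before luteinization and stain explants with von Kossa for mineral. Gelling with strontium may prevent both deposits and decline. Support for that is slim, so I'd try it beside an otherwise identical calcium group.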